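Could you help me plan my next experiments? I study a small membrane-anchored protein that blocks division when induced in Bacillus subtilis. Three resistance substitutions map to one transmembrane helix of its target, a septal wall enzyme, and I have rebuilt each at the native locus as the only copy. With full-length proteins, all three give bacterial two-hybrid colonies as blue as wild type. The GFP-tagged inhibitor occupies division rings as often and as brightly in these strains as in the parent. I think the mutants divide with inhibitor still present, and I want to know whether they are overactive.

Your reading is reasonable, so go ahead and test for activation. Unchanged two-hybrid colour can mislead when a helix substitution stops the inhibitor from being recruited in the native cell. Your inhibitor reaches the rings normally, in strains with no wild-type target to bring it there. Lost recruitment therefore does not explain this resistance, and you have no need to build truncations to look for it.

1. Grow the parent and the three mutants without inhibitor, in the same medium and at the same temperature. Sample them at the same density in exponential phase, and record doubling times, because slower growth can itself shorten cells.

2. Stain the membranes and measure length from septum to septum or pole, so that chains are not counted as long cells. Use at least three independent cultures per strain, and compare culture means.

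3. Repeat the length and growth measurements across a range of inducer concentrations. This shows how much inhibition each allele withstands.

4. Blot for the target, since an increase in its abundance could also help cells divide.

5. Test whether each allele rescues a mild division defect unrelated to your inhibitor, such as a temperature-sensitive mutation in another division gene. An activated enzyme may help there too, whereas tolerance specific to your inhibitor should not.

6. Read the results together. Short cells at a normal growth rate and target level support hyperactivation, particularly if the unrelated defect is also rescued. Normal length with no rescue points toward tolerance of the recruited inhibitor, although it does not exclude mild activation.

Begin with the uninduced lengths, since they bear most directly on your question. Until you have them, describe the alleles as resistant despite normal recruitment, because resistance alone does not establish that an enzyme is overactive.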